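**Background**

A hasty reader, seeing bacteria survive antibiotic treatment on catheter pieces under a mouse's skin, would call the drug inactive. But intact tubes become plugged with host tissue, which probably shelters the bacteria. Splitting the tubes lengthwise before implantation can reveal the drug's activity.

The same reader would say that gently isolated leaf hairs lack pectin because they stay pale after a few minutes in Toluidine Blue O. Given an hour, they colour well. Their undamaged walls probably just admit the dye slowly.

In each case, a negative result is credible only if the agent arrived.

**Exercise**

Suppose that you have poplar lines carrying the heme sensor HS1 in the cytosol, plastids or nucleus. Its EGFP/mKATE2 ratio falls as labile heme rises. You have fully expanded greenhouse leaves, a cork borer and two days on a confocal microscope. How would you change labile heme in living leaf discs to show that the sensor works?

**Solution**

Any treatment must influence the inside of cells in largely undamaged tissue. Where entry is restricted, the dose at the target falls below the dose applied, and responsiveness is underestimated. The obvious choice, a bath of hemin, would stand where the antibiotic and dye stood, with the leaf's coverings in place of the plug or hair wall. A working sensor could look dead or saturated.

Hemin baths can indeed fail in Nicotiana benthamiana, even for cytosolic sensor, probably from poor uptake. Findings vary among laboratories, so test this in poplar. Extra cutting or waiting is not an established cure here. What works in tobacco is altering the plant's own synthesis.

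Treat age-matched discs with the precursor 5-aminolevulinic acid (ALA) at 0, 0.5, 1 and 2 mM in 20 mM Tris, pH 7.4, for 24 hours in darkness. Ratios should fall. Treat others with the synthesis inhibitor gabaculine at 0, 125, 250 and 500 µM for 24 hours. Ratios should rise. Validate in the cytosol and plastids, each against its own mock, because nuclei may barely respond. Finally, run 0.5 mM hemin beside the ALA series, and read a response to ALA alone as evidence of a delivery problem.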